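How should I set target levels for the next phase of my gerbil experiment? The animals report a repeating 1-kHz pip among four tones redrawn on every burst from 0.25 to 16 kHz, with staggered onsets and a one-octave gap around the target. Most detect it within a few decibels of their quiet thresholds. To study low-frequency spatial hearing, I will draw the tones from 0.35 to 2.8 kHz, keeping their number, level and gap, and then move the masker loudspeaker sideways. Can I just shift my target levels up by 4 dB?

First measure thresholds with the four tones placed within a third of an octave of the target, at your usual level and timing. Use this on-frequency reference as your estimate for the narrowed masker when both sounds share a loudspeaker. Until you have it, plan for a rise of about 20 dB, with starting levels and limits comfortably above that.

Your 4 dB comes from density: the usable range falls from five octaves to two, and 10 log10(5/2) is about 4. That counts only energy. A repeating pip is easy to separate from a few widely scattered tones. Confine them to three octaves around it and that advantage can largely vanish, leaving as much masking as if they were inside the gap.

Then do the following.

1. Subtract each animal's quiet threshold from its masked thresholds. Those near quiet have the most to lose, while heavily masked animals may barely move, so expect the group to bunch together.
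2. Interleave both ranges in the same animals, so that training cannot pass for a range effect.
3. Add a condition matching tones per octave. Ten tones over five usable octaves matches four over two, which helps separate bandwidth from density.
4. Calculate spatial release as co-located minus separated threshold, using each range's own baseline.
5. Check each animal for a floor effect. A gerbil with 3 dB of masking has only about 3 dB to recover. Release could grow to tens of decibels with the narrow range, although strong masking does not guarantee it.

The 20 dB is a planning figure from limited human evidence, and the mechanism is unsettled. Let your first interleaved sessions tell you how well it carries over to gerbils.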